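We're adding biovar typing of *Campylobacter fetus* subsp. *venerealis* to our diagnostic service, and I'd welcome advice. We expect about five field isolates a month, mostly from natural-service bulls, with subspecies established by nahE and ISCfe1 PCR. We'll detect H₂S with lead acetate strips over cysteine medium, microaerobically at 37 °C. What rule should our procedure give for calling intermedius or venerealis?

You'll be putting unfamiliar isolates through a test whose signal takes time to develop. Wherever individuals differ in pace, a verdict timed for the fastest writes off some that would have succeeded. Cell biologists meet this with blood-brain barrier layers grown from mouse stem cells, which seem leaky on the two-day schedule of human models but, for reasons unknown, seal in about a week.

Your equivalent is an intermedius isolate that releases H₂S slowly, possibly because its metabolism is sluggish. Close the test early and your client will be told that it is venerealis.

The standard 72-hour reading misses something like a fifth of intermedius, so your procedure should call a negative at that stage "pending", even with good growth. Specify a sealed container, an uninoculated control and a second reading at five days, which picks up most of those missed. Blackening at either reading means intermedius. Resolve five-day negatives by L-cysteine transporter PCR (714 bp for intermedius, 310 bp for venerealis), and put the method and incubation time on the report.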